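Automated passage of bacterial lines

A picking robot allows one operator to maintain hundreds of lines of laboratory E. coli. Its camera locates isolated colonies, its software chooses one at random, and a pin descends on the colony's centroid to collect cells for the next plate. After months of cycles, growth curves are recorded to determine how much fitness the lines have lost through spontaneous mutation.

The pin's precision repeats the same selection every cycle. Cells taken from colony centers give rise, over many passages, to slower and more stress-tolerant lines, overstating fitness loss. Aiming at the perimeter merely favors rapid growth.

Program the robot to recover the whole colony into sterile phosphate-buffered saline, mix until clumps disappear, and inoculate the next plate from that well. If the tool cannot gather everything out to the rim, do this step manually. The bias for any particular pin is uncertain, but parallel pin-picked and resuspended lines will show its size.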